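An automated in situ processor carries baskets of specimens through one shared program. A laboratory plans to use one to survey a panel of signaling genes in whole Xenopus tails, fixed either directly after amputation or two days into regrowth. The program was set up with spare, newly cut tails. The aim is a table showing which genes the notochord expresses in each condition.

Rebuild the program around the two-day tails. A machine delivers reagents uniformly, but they enter an open notochord far more readily than one covered by wound epithelium. Settings that suit new cuts can thus fill the two-day column with reproducible false negatives.

Program 15 minutes of proteinase K and 10 minutes per wash in PBS with 0.2% Tween. Then develop in BM Purple with levamisole for about 24 hours, or less if the transcript is abundant or sense controls darken. These times have only narrow, qualitative support, so try them first on healed tails in the instrument. Begin with 10 µg/mL enzyme at room temperature, and adjust until the notochord stains while the blastema and its covering survive.

Keep newly cut tails as positive controls under both programs, expecting possible saturation under the longer one. Add a basket of tails cut after fixation to test access, which sense probes cannot do. Enter genes as detected or undetected, since access may remain unequal, and verify differences by hybridizing on sections.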